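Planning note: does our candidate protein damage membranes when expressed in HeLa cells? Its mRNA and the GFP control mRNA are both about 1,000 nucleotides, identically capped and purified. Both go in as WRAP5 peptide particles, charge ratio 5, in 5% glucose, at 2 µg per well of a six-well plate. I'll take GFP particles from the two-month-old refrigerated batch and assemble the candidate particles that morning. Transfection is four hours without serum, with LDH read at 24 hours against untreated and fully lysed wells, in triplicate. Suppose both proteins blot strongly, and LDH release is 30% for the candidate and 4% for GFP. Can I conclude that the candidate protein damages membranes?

Your two mRNAs match in length, capping, purification and dose, so differences in RNA load or innate immune stimulation are unlikely to explain much. The 5% glucose is roughly isotonic, and both groups share it and the four hours without serum. With GFP at only 4% release, those conditions are evidently tolerable.

The carrier needs closer attention. WRAP5 is a cationic, amphipathic peptide that delivers cargo by interacting with membranes, and such peptides can also permeabilize them. Your 2 µg of RNA contains about 6 nmol of phosphate, so a charge ratio of 5 requires about 30 nmol of positive charge. At roughly five charges per peptide, and assuming 1 to 2 mL per well, that gives several micromolar peptide, much of it in excess of what neutralizes the RNA. Membrane damage is plausible at that concentration, particularly without serum to bind it.

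Your GFP wells would control for this if the particles were equivalent, but one preparation is hours old and the other is two months old. During storage, particles can aggregate, peptide can adsorb to the tube, and glucose can slowly react with its free amino group. I don't know how far these changes go in your formulation, but they could make the old batch gentler than a fresh one. The strong GFP blot shows that it still delivers mRNA, which it could do while exposing cells to much less membrane-active peptide. Changing the medium at four hours would remove early LDH, but injured cells could keep dying afterwards. Triplicates would simply reproduce the batch difference, and untreated and lysed wells only set the scale.

You therefore cannot yet attribute the 30% release to your protein, because there is a real risk that fresh particles caused it. Assemble both sets that morning from the same peptide stock and run them side by side. If the gap persists, it supports membrane damage caused, directly or through cell death, by expressing your candidate.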